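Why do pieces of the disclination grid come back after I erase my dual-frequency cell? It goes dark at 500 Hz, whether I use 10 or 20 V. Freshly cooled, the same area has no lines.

Most likely the grid is hidden rather than erased. At 500 Hz the bulk stands upright and looks dark, but defects can survive near the plates or on spacers and regrow when the field drops. More voltage is no dependable cure.

Try breaking up the lines first, using the strong director fluctuations near the crossover frequency. Find where the field's aligning effect reverses at your working temperature, then sweep down through it over tens of seconds. For a crossover near 1.7 kHz, try 5 to 1 kHz at 8 Vrms. Hold at 500 Hz until line free, then switch off. The best settings are uncertain, so slow the sweep or raise the voltage if lines survive. Check at zero field over several cycles, also without polarizers, which can hide fine lines.

The other candidates are new lines forming at switch-off, as neighboring regions tilt back in opposite directions, and surface memory from leaving the grid written for a long time.

To separate them, film several erases of one area, looking for faint threads or dots with a long camera exposure. If lines regrow from these, they survived, and a longer hold may help. Then compare abrupt switch-off with a 30 second ramp. If the ramp helps, or the lines move between runs, they are probably forming during relaxation, so keep the ramp.

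Finally, heat about 10 °C above clearing and cool slowly with the field off. If the grid returns without rewriting, the surface has been imprinted, and you need shorter writes or fresh alignment. Since your freshly cooled cell is clean, this thermal reset is also your best fallback.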